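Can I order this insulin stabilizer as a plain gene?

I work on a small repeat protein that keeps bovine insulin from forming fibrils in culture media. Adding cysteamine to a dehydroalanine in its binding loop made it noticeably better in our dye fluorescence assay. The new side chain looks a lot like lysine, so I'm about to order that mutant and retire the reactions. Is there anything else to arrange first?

**Best answer:** Keep making the modified protein, and assume lysine will lose the improvement until you show otherwise. Your reaction yields a D/L mixture at that residue, while ribosomes supply only L. The benefit could depend on the D form or an altered loop shape, though neither explanation is proven.

Titrate the parent, adduct, lysine mutant and identically treated lysine mutant together. The last controls for the treatment itself. Switch only if the mutant matches the adduct's dose response and inhibits the same aggregation steps. Nobody knows how often such swaps fail.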